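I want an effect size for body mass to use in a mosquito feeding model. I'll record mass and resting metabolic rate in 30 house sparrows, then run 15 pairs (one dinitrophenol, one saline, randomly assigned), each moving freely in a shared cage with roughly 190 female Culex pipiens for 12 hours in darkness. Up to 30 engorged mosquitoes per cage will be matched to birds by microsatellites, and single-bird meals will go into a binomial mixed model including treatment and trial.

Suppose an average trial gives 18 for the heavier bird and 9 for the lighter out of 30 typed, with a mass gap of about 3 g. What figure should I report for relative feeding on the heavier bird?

I picture a female Culex in the dark, following carbon dioxide, odour and warmth to a roosting sparrow. She lands, probes and either fills up or gets shaken off and tries again. Her meal therefore records both attraction and the bird's tolerance, which suits a model of successful feeding. She then rests and digests for at most 12 hours, so the DNA in those nucleated red cells should still type well.

If she switches birds midway, she is discarded. Could losing these interrupted feeders create the preference? At most 3 of the 30 meals are mixed. Giving all three to the lighter bird yields 18:12, or 1.5, while giving them to the heavier yields 21:9, or 2.3. Crediting each to both birds gives 21:12, or 1.75. The exclusion is too small to change the direction or rough size.

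She may also find the dinitrophenol bird warmer or richer in carbon dioxide while the drug lasts. However, treatment is randomised and included in the model, so I would not expect it to masquerade as mass.

Finally, her meal on one bird is automatically a meal not taken on the other. The heavier bird's odds are 18/9 and the lighter bird's are 9/18, so dividing them gives 4, which counts the same contrast twice. I would avoid that by fitting one binomial response per cage, with the differences in mass and treatment as predictors.

I would report about twice as many meals on the heavier bird for a gap of about 3 g, or 67% of single-bird meals. Assuming a log-linear relationship, that is roughly 0.23 per gram on the log scale, or 1.26-fold per gram, with the interval taken from the fitted model. It applies to relative feeding between neighbouring sparrows within your mass range.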